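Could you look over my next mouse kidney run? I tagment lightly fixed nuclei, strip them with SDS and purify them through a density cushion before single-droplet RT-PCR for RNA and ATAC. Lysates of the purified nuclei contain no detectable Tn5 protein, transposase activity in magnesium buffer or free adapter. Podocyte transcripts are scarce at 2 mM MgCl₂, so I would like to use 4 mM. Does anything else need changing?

A hasty answer would prescribe decoy DNA and an adapter-blocking oligonucleotide for carryover that you do not have. Those help when nuclei receive only EDTA and washes, which apparently leave enough Tn5 and adapter to reduce the ATAC fraction of reads in peaks as magnesium rises. Your lysates show that purification has removed both, leaving the additives nothing to suppress.

Go ahead with 4 mM in your existing mix. Run a 2 mM aliquot beside it, review your routine RNA and ATAC metrics at the same depth, and keep the change if it helps.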